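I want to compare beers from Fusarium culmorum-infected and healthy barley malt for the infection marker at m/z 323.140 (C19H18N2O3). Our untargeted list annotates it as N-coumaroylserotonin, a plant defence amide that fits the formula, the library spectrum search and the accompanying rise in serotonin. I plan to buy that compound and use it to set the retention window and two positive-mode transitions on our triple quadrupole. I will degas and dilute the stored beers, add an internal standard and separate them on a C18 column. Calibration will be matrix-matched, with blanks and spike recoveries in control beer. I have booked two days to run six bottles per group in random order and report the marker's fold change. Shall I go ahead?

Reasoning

Everything downstream depends on the purchased compound being the substance that rose in the infected beer. Protonated C19H18N2O3 comes to 323.139, so the mass fits, but it fits every isomer equally. A library match helps, although related amides can share fragments and the true compound may be absent from the library. The rise in serotonin makes the name plausible, yet infection stimulates tryptophan metabolism broadly and could raise other indole compounds alongside it.

Suppose the marker is an isomer. We would set the window and transitions on N-coumaroylserotonin, and the marker could elute outside that window or fragment differently and go unrecorded. Calibration and spike recoveries would still look excellent, because both use the purchased compound. We might then report no signal, or the fold change of genuine N-coumaroylserotonin, without ever measuring the original feature. Even the cis and trans forms, which interconvert in light, can separate on C18.

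The other steps look less troubling. Degassing will not remove such an involatile amide. Infected beer could suppress ionisation differently from control beer, but dilution and the internal standard should limit that, and random order protects against drift. Losses during malting and brewing are part of the difference between finished beers that we want to measure. Six bottles per group will describe those beers adequately, with any wider claim depending on how many brews they represent.

Buy the standard, but make the two-day run conditional on one identity check. On the original untargeted method, we should inject the standard, an infected beer and that beer spiked with a comparable amount, looking for one enlarged peak and matching fragment spectra at the same collision energy. The annotation may well be right, but we cannot yet be confident enough to build the assay on it. If they match, we proceed as planned. Otherwise, we take the window and transitions from the beer's own peak and report a relative signal change for an unidentified marker.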